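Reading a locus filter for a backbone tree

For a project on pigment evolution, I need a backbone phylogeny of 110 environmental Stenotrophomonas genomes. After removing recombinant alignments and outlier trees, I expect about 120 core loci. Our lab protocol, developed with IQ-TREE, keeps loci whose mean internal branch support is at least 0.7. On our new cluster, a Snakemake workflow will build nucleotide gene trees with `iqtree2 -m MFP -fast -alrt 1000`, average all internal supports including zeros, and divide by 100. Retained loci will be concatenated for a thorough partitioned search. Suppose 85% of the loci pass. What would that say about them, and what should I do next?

A cutoff only travels between workflows if the numbers remain comparable. Your protocol and the new workflow both use IQ-TREE, and `-alrt 1000` writes SH-aLRT supports from 0 to 100, so dividing by 100 puts them on the scale of 0.7. With just one support test requested, there are no compound labels to misread. SH-aLRT is not a bootstrap proportion, but nothing you describe indicates that the protocol used a different measure, and neither Snakemake nor a new cluster changes its meaning.

The `-fast` search can settle on a somewhat poorer topology, and SH-aLRT compares each branch only with its local rearrangements. That would matter more if these gene trees were your final result. Here they only screen for signal, and the thorough search estimates the topology afresh. Including zeros also keeps unresolved branches in the average, so a locus cannot pass on a few strong splits. Closely related genomes will tend to contribute weak branches, making the filter harder to pass.

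What could the passing loci share that this score would miss? A transferred gene or a paralogue can strongly support the wrong history, but you have already screened for recombination and outlier trees. Those earlier steps also make a high pass rate unsurprising, since cleaned core genes from a genus as diverse as Stenotrophomonas should carry plenty of nucleotide variation. A mean does not say which branches are resolved, so support for particular deep splits will come from the concatenated analysis. About a hundred informative loci is a reasonable basis for that.

An 85% pass rate would mean that about 102 loci carry enough signal to give reasonably well-supported gene trees on average, without establishing that every branch is right. I am fairly confident this is the filter working as intended. Concatenate those loci and run the thorough partitioned search as planned.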